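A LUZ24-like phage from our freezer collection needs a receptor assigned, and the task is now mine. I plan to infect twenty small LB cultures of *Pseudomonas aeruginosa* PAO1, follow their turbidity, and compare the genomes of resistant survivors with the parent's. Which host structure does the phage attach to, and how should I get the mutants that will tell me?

Survivors point to a receptor only if sensitive cells die. Some LUZ24-like phages kill PAO1 too weakly in LB to select mutants, yet clear it in acetate minimal medium, selecting mutants without their Psl receptor. Scarce surface Psl in LB might explain this, as might growth rate or O-antigen shielding. Results vary between labs, so I'll follow OD600 for 24 hours in both media, with and without phage. If LB cultures clear while controls grow, I'll start there. If only acetate cultures clear, I'll select in acetate.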